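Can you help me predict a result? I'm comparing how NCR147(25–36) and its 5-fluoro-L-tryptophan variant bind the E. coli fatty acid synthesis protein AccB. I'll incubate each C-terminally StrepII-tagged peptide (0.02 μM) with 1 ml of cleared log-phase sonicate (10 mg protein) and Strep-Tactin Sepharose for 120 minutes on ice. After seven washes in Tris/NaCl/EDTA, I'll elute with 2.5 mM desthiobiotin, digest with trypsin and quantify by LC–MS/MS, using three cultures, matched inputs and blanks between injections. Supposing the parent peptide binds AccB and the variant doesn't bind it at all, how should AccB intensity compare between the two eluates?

Expect AccB in both eluates, probably at similar intensity, even if only the parent peptide binds it.

The concern is capture by the resin itself, and for this protein it goes well beyond general stickiness. AccB is the biotin carboxyl carrier protein of acetyl-CoA carboxylase, and it is E. coli's one naturally biotinylated protein. Strep-Tactin is an engineered streptavidin, so it binds AccB through that biotin without any peptide. Seven washes will not remove it.

The amounts are also against you. At 0.02 μM in 1 ml, you have 20 pmol of peptide, which could recover at most about 0.3 μg of AccB at one-to-one binding, and probably much less after washing. If AccB is roughly 0.1% of soluble protein, your lysate contains about 10 μg, or several hundred picomoles. A typical resin bed has enough sites to capture that in both samples.

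Desthiobiotin displaces biotinylated proteins inefficiently, so much of the AccB will stay on the beads, but even a small released fraction is readily detected by LC–MS/MS. Biotinylated AccB bound to the parent peptide can also anchor itself to the resin, so it need not elute with the peptide. The parent might add a little signal, but you cannot count on resolving it. Matched inputs and injection blanks will not reveal this background, and a ratio near one would not mean that the variant still binds.

Run a resin-only control with lysate to measure the background. For the actual comparison, use a capture method that does not recognise biotin, such as FLAG-tagged or covalently immobilised peptides, with a scrambled peptide control. Blocking with avidin is less suitable, because it would bind the very protein you want to study. Alternatively, measure each peptide's binding to purified AccB by fluorescence anisotropy or calorimetry.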